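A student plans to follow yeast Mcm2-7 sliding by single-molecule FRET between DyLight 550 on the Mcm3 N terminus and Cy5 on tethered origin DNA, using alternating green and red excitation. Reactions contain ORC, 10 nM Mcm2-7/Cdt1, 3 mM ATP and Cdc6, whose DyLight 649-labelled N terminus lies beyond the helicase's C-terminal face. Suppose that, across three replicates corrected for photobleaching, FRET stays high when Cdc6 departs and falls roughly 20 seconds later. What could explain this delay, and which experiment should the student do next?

Let's follow one helicase. It arrives with Cdt1, docks its C-terminal face on ORC-Cdc6 and takes DNA into its channel, bringing the Mcm3 donor near Cy5. Then Cdc6 leaves. That needn't set the helicase free, since it can still be holding Cdt1 and attached to ORC, which is gripping the origin.

Could the donor have been transferring energy to the red dye on Cdc6? That dye lies across the whole height of the ring, roughly 10 nm or more away. With a Förster radius around 6 nm, we expect a few percent transfer at most. More decisively, FRET stays high after Cdc6 has gone, so the DNA dye must be the acceptor.

We also have two red dyes sharing a channel, but alternating excitation lets us sort them out. Losing Cdc6 removes one step of directly excited red signal while preserving FRET. Losing Cy5 removes red signal and FRET together, whereas movement lowers FRET with Cy5 still shining. With bleaching accounted for, the delay looks real.

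So our helicase most likely spends those 20 seconds held at the origin in an ORC-Cdt1-Mcm2-7 intermediate, waiting for a further step before it slides. That could be Cdt1 release and the associated ring closure, or an ATP-dependent rearrangement that loosens ORC's grip on its site. The delay alone doesn't choose between them.

Next, we should move the DyLight 649 label from Cdc6 to Cdt1, at a position far from the donor, and time Cdt1 departure against the FRET fall on the same molecules. DNA without Cy5 will check for transfer to the new label. If Cdt1 consistently leaves at or just before the fall, its release is a good candidate for the trigger. If FRET falls with Cdt1 still bound, release isn't required, and we turn to ORC-DNA FRET to test whether ORC letting go of its site ends the wait.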